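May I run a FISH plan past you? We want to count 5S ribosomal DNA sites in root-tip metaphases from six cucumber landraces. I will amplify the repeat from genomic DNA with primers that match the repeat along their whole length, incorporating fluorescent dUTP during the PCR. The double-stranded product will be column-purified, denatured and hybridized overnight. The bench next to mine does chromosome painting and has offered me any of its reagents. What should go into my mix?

Use your labelled PCR product in a standard hybridization mix, just as you planned.

Your neighbours' probes call for something extra because of how they are built. A double-stranded oligo paint with two artificial flanks leaves four different sequences exposed on the chromosome. In cucumber, supplying labelled secondary oligos for all four gives a brighter paint than supplying only two.

Your product is double-stranded too, but its template is genomic DNA and its primers add no tails. It consists entirely of ribosomal repeat sequence, with the dye incorporated into both strands. There are no artificial flanks, so the painting secondaries would have no binding sites on it in any number or at any concentration.

Make up your normal mixture of formamide, SSC and dextran sulphate, and add the purified probe. Denature the probe and the chromosomal DNA, hybridize overnight at 37 °C and give the slides your usual washes. Then counterstain with DAPI and count the sites in complete, well-spread metaphases from each of the six landraces.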